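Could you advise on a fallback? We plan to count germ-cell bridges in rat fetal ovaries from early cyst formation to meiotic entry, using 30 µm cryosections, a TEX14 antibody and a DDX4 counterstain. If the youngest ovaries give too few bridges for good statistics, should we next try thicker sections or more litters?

Before either, consider that one label has to find your structure at every stage of its life. A detector sees only the forms that carry its target, and the rest go down as absent. A DNA test for livestock strains of Staphylococcus aureus, for example, recognises the Western lineage but calls a Chinese animal lineage human.

Your overlooked form could be the newly made bridge. More tissue would then only make an undercount more precise, and connectivity would seem to climb with age.

In mouse ovaries, TEX14 accumulates gradually, marking about half of RacGAP-positive bridges at E12.5 and about 90% at E14.5. For rats this is only a suspicion, so next co-stain RacGAP at your youngest and oldest ages. Take z-steps of 0.5 µm or less, hide TEX14, and count RacGAP rings that join two germ cells. Then score TEX14 on each, accepting patches. If rats share the lag, the positive fraction should rise with age. Report RacGAP bridges per germ cell as abundance, and that fraction as maturity.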